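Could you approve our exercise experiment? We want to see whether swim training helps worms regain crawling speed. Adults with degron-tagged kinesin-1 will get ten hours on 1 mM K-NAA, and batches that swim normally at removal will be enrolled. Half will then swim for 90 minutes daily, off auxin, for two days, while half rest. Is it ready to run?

Not yet, because you're using one early test to guarantee an ability for days. Functions well downstream of a protein can fail long after it disappears, possibly once previously delivered material is spent, and stopping treatment doesn't promptly replace the protein.

Your adults should pass enrolment, since swimming takes about fourteen hours to decline. A day later they will swim poorly, even as crawling recovers unaided. They would get much less exercise than intended, and you might conclude that training is useless.

Each behaviour has its own lag, and depletion continues through washout, so map both onsets before choosing a training window. Test age-matched adults across 1 to 24 hours of continuous auxin. Then pilot the shortest pulse that slows crawling, measuring protein, crawling and swimming at removal, 24 and 48 hours. Proceed only if swimming holds up while crawling still has room to improve.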